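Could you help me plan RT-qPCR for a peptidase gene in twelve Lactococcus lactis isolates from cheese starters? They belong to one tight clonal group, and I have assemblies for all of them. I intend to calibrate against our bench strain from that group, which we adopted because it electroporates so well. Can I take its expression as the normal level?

Transcript levels arise from a promoter's sequence and sometimes from its methylation. Restriction-modification systems supply that methylation, often travel on mobile elements, and destroy incoming DNA. Your strain may therefore electroporate well because it lacks a system its relatives carry. In group B Streptococcus, this is why the laboratory strain BM110 expresses less nanR than roughly nine in ten of its CC17 relatives.

Check your calibrator first.

1. Compare restriction-modification genes across all thirteen genomes, counting only intact coding sequences.
2. Where carriage differs, digest genomic DNA with an enzyme blocked by that methylation. Carrier DNA should resist cutting.
3. Look for the recognition motif immediately upstream of the peptidase gene.
4. Run cDNA dilution series from one carrier and one noncarrier, and include both in later runs.
5. Compare normalized expression by carriage, treating isolates as replicates.

Do not borrow the direction from nanR. Methylation may raise or lower transcription, and often changes nothing. If all your strains share the same active systems, this concern disappears.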